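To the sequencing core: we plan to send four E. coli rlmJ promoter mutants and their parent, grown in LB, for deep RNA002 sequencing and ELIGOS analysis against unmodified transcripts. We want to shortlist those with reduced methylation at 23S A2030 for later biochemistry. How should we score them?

Your shortlist will depend on calls going missing. That is misleading when a target gives no signal even while present, as normally happens at m6A1618, where an intact strain can appear to have lost its methyl group.

Your only target, though, is A2030. Despite having the same chemistry, it is normally detected with precisely this organism, kit and program. The contrast is unexplained and labs' experience is mixed, but the parent you are already sending will show whether the call holds here.

Score in the ordinary way, starting with an odds ratio of at least 2.5 and an adjusted P of at most 0.00001. Shortlist any well-covered mutant that loses the parental call around A2030, or keeps it with an error rate clearly below the parent's, as a candidate for reduced RlmJ methylation.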